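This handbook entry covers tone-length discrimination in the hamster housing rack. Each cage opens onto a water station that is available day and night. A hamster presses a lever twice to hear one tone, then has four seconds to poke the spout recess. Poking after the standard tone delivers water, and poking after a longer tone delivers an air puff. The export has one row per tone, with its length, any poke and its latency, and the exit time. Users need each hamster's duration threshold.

A hurried analysis that deleted the quickest exits would throw away real decisions on this rack. Such deletion belongs to systems in which entry alone starts the sound. There, animals popping in with no plan to drink are scored as withholding, which inflates false alarms and makes discrimination look worse. Our hamsters request each tone with two lever presses, so casual visits never reach the export. Score the data in the ordinary way.

1. Keep every initiated trial, with no minimum stay. A hamster that asks for a tone, hears the long one and leaves at once has probably made exactly the judgement we are measuring.

2. Label withholding as a hit after a long tone and a false alarm after the standard. Both are needed, because a generally reluctant animal earns many hits without telling the tones apart.

3. Group trials by hamster and length difference, taking standard trials from the same days. Caution drifts during training, so a false-alarm rate from another week can mislead.

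4. Calculate the hit rate H and false-alarm rate F as (trials without a poke + 0.5)/(trials + 1). The added amounts prevent perfect performance from producing an infinite score.

5. Obtain d′ = z(H) − z(F), using NORM.S.INV for z in a spreadsheet. Interpolate the length difference where d′ equals 1 and report it as the threshold, so that all animals are compared at equal sensitivity.

6. Record the criterion, −[z(H) + z(F)]/2. Animals tend to hold back more as tones become similar, and this distinguishes that shift from a change in sensitivity.

7. Compare poke latencies between tones, measured from the opening of the response window. Hesitation after long tones can reveal discrimination that the counts overlook.

8. Repeat an easy difference after the hardest. Restored performance shows that the hamster was still following the rules.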